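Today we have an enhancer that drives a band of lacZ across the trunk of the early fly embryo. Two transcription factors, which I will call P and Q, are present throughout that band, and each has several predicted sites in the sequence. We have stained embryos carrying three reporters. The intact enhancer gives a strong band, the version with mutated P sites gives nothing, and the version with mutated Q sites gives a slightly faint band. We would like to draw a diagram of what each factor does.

The natural first move is to draw two activating arrows, a thick one for P and a thin one for Q. But suppose Q is a powerful repressor and P's job is to block it. Removing P sites unleashes Q, and the band vanishes. Removing Q sites does little, because Q was already blocked. You would see much the same three pictures.

So draw nothing until you have a fourth reporter with both sets of sites mutated. Yes, I am asking you to mutate a construct that is already blank, because the band may come back.

Stain all four lines in one batch and normalize to a co-stained reference, since scaling each embryo to its own maximum hides changes in level. If there are several bands, score each separately. Now do two subtractions: Q mutant minus intact, and double mutant minus P mutant.

If the first is about zero or slightly negative and the second is clearly positive, you have counter-repression. Draw a bar from Q to the enhancer and a bar from P onto that repression, remembering that P might also activate. If both are positive, Q is an ordinary repressor opposing activator P. If nothing comes back, P is a plausible activator, though it could be blocking a repressor you haven't tested.

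Is Q acting directly? Misexpress it ventrally with all four reporters. In each embryo, take the normalized peak in exposed cells minus that in unexposed cells, and compare with control embryos by a rank test, using roughly 10 to 25 per group. Repression should appear when P sites are lost and disappear when Q sites go too. A response that survives without Q sites is probably indirect.

Finally, check your mutations against overlapping predicted and footprinted sites, especially if the restored band is wider. Distrust small decreases, which can depend on the fragment you cloned. We know little about the mechanism or frequency of counter-repression, so test each case, and credit the sequences until independent evidence identifies the proteins.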